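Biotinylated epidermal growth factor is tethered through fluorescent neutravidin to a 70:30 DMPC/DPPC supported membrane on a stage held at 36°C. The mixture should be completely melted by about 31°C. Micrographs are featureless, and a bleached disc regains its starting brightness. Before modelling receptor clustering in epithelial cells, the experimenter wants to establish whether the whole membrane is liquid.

Recovery arises as bright molecules replace dark ones. Its extent, R = (final − postbleach)/(prebleach − postbleach), counts labelled anchors connected to the surrounding reservoir. Its half-time t reflects travel across the bleach radius w, giving D = 0.224w²/t for a brief, uniform pulse.

Now scatter optically unresolved solid islands through the liquid. Anchors detour around them, so t lengthens and D drops modestly, while R stays near one. Complete recovery thus proves only connectivity. The predicted melting point cannot exclude islands either, because it describes bare lipid, and bound neutravidin can apparently induce gel several degrees higher.

Two measurements follow. Because coupling is the suspected cause, the essential one is atomic force microscopy at 36°C, over roughly 3 µm, before protein addition and an hour afterwards. Because slowing is relative, also measure D across compositions up to pure DMPC, holding support, anchors, loading and temperature constant. New domains with D below the fluid plateau argue against one phase.

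Calling them gel remains an inference. Test it by looking for reversible disappearance on heating and for their absence on coated DMPC.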